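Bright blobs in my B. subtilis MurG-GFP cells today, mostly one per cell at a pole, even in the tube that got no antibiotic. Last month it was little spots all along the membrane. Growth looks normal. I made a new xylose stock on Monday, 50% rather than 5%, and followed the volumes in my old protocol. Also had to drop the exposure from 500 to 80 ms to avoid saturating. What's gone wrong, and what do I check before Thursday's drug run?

You have almost certainly overinduced the fusion. The old volume of a 50% stock gives ten times the xylose, and excess MurG-GFP tends to aggregate at the poles. That explains the roughly sixfold shorter exposure and the blobs without antibiotic, and cells can grow normally despite it.

Dilute some stock 1:10 in sterile water, label it 5%, and use your old volumes. Before Thursday, run this check:

- Start from a fresh colony, since existing aggregates can persist for generations. Replace any overnight cultures, plates or media made with the excess xylose.
- Grow cultures at your original xylose concentration, half of it, and the tenfold dose.
- Image at your usual OD with last month's illumination and 500 ms exposure, adding 80 ms for the high dose.

If the small membrane spots and old brightness return at the original concentration, you're ready. If half gives a cleaner pattern with enough signal, use that throughout.

Should blobs persist, restreak from the freezer and make fresh 5% xylose from powder. Also image within five minutes of mounting, because oxygen starvation under a coverslip can redistribute membrane proteins.

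On Thursday, check the untreated cells before adding any drug, and include a compound you know moves MurG. I would repeat any drug experiments done since Monday, as the aggregates could mimic or hide a response.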